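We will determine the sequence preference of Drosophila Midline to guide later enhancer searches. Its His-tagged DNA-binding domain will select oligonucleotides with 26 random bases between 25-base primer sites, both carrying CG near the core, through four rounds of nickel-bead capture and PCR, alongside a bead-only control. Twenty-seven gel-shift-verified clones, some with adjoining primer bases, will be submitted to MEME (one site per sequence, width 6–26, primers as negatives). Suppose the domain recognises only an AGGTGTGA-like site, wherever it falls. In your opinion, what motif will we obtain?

Let's draw one clone: a fixed primer, 26 random bases and another fixed primer. MEME was built to find a shared pattern in otherwise unrelated sequences, so it relies on the surroundings of each site being independent. Our random cores meet that condition, but the adjoining primer bases are identical wherever we include them. Could their CG end up in the motif?

For that to happen, the CG must lie at the same distance from the binding site in a substantial share of clones. An eight-base site has 19 possible positions within the core, in either orientation, and we are supposing that the protein has no positional preference. Aligning the sites therefore scatters the primer CGs across different columns, giving perhaps one to three clones at any given offset. That is too little for a strong consensus position. We could get a fixed offset if a primer supplied much of the site itself, but nothing given suggests that, and mapping the site positions would expose it. MEME could also align the primers themselves, but only some clones include those bases, the negatives count against them, and the real site should be present in all 27.

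We should also ask whether selection leaves enough signal. A particular eight-base site occurs in roughly one of every 1,700 starting molecules, so the library holds plenty, and four rounds should enrich them well. Bead binders or PCR favourites would have to dominate the submitted clones to mislead us, which the bead-only control and gel shifts make unlikely. Twenty-seven sites will define the strong positions, though weak preferences will be noisy.

We should obtain an AGGTGTGA-like motif, or its reverse complement TCACACCT, about eight bases wide, perhaps with a few low-information flanking positions and no convincing added CG. Rerunning with the primer bases masked is an easy confirmation, and that core is a reasonable starting point for our enhancer searches.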